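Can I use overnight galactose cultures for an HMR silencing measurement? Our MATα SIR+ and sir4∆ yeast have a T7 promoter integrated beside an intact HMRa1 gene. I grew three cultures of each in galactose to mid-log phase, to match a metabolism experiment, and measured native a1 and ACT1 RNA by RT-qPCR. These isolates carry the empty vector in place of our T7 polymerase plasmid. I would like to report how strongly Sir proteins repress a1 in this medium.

Calculate the ordinary ratio from the cultures you have: fold repression is (a1/ACT1 in sir4∆) divided by (a1/ACT1 in SIR+). Normalize each culture separately so that you can show the spread among replicates.

Long growth in galactose is a concern when the sugar drives production of T7 RNA polymerase. Silenced chromatin holds that enzyme off well initially, but transcripts escape as exposure continues, so strong protection can end up looking like a difference of only a few-fold. For that experiment, you would grow cells in raffinose and sample during the first hours after adding galactose.

Your isolates carry the empty vector. They make no T7 polymerase, so the integrated promoter has sat unused, and you are measuring the cell's own transcription of a1. Steady growth in the medium you care about suits that question.

Make the usual checks. Run reactions without reverse transcriptase, and dilute the sir4∆ RNA to find your detection limit. If a1 in SIR+ falls below that limit, give the repression as a lower bound.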